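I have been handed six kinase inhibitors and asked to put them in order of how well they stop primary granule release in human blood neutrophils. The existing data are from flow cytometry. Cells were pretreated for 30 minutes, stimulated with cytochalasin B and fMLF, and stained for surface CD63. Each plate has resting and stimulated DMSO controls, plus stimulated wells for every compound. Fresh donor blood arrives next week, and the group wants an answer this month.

The question is about what leaves the cells, and so far I only know what appears on them. CD63 rides on other vesicles besides primary granules, so about half the signal can survive a complete block of myeloperoxidase (MPO) release. That gap depends on the pathway inhibited, which means my best compound could be sitting in the middle of the list. I need to measure cargo.

I also need resting wells for all six compounds. Interfering with kinases can lower resting CD63, and subtracting the DMSO baseline would credit that drop as inhibition.

1. I will pilot the stimulus, since MPO may only double, and use the scatter to decide on replication.
2. Each compound and DMSO will get resting and stimulated wells, matched for cell number and exposure time.
3. Afterward, I will chill and spin the plate and freeze the supernatants at −80°C with protease inhibitors.
4. I will run an MPO ELISA, starting at 1:30 to 1:50 and adjusting to stay on the standard curve.
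5. I will stain the unpermeabilized pellets for viability, a neutrophil marker and CD63, recording intensity and percent positive. Toxic compounds are out, because dead cells leak MPO.
6. For each donor and readout, I will calculate percent inhibition as 100 × [1 − (drug stimulated − drug resting) / (DMSO stimulated − DMSO resting)].
7. I will rank on mean MPO inhibition from at least three independent experiments, calling differences within noise ties.

Beside that ranking I will list CD63 inhibition, resting CD63 relative to DMSO, and each compound's fold rise. If baselines move, I will check total CD63 in permeabilized cells. If the readouts conflict, I will go with cargo and confirm with elastase.

The evidence for the mismatch is narrow, and a short pretreatment may move baselines less than a knockout does. I therefore cannot rescale the old data. The paired measurements will show what applies to these compounds.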